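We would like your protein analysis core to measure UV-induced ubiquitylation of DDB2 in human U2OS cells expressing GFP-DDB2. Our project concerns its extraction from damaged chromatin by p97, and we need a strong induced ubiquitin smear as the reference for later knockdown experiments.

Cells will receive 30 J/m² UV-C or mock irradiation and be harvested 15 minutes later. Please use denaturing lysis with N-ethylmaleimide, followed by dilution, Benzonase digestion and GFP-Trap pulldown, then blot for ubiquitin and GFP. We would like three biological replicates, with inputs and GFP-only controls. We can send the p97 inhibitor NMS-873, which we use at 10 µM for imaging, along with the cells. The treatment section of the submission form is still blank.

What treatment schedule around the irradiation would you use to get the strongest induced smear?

Your smear has to be built in the fifteen minutes after irradiation, so I would first ask whether any treatment could limit new chain formation. With p97 inhibited, ubiquitin accumulates on many other substrates and less is recycled. Cells pretreated with NMS-873 might therefore meet the UV short of free ubiquitin, leaving more DDB2 on chromatin with less ubiquitin on it. A proteasome inhibitor would carry the same risk.

I would make the reference without either drug. Rinse with PBS, give 30 J/m² UV-C or mock treatment, return the warm medium and lyse 15 minutes later under the denaturing conditions you describe.

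Labs have had mixed results with pretreatment, so suppression is not certain and deserves a small test. Please do send the NMS-873, and we will run your usual 10 µM imaging schedule beside DMSO, with and without UV, in one replicate. Unless it gives a clearly larger induced signal after dividing ubiquitin by recovered GFP-DDB2, the untreated schedule remains the reference for your knockdowns.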